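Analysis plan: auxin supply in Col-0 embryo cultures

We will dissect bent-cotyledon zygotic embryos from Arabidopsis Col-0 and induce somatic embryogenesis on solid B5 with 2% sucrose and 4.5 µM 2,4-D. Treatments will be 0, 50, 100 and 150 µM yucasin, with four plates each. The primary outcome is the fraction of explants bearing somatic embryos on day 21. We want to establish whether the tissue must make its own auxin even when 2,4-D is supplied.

The natural first choice is to dissect onto each treatment and compare final counts. We will avoid this because yucasin can kill every freshly dissected embryo, making a partial auxin requirement look absolute. Healthy solvent controls would not exclude that explanation.

All explants will therefore spend one day on induction medium without yucasin. On day 1, every group, including controls, will move to its treatment plates, with DMSO matched at 0.1%. On day 14, they will move to half-strength MS with 1% sucrose and no 2,4-D, for counting a week later.

For each plate, we will report living explants divided by explants plated, separately from embryo yield, and will describe growth throughout. These records also check the delay in our hands, since the lethality rests on one laboratory's observation.

Conclusions will come from doses that lower yield while leaving tissue alive. A zero without confirmed survival will be classed as inconclusive. Reduced yield in living tissue will support a role for biosynthesis, subject to checks with L-kynurenine and IAA add-back, each titrated for this medium.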